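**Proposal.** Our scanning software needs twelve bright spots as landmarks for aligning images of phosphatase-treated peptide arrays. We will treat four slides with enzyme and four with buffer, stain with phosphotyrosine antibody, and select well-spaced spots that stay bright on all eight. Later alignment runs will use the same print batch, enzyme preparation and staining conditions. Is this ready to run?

**Review.** Variation between print batches would be the usual objection, but you are using only one. I also paused over the comparison of a whole protein preparation with buffer, since that merges its specific activity with any effects of its presence. A prime editor invites such confusion, because merely targeting its DNA-nicking enzyme to a gene can lower protein output without an edit. On arrays, bound phosphatase could obscure a peptide and make it pass for a substrate.

That error requires someone to interpret fading as phosphate removal, however, and you only need spots that remain visible. Masking may well occur, but a spot that fades is a poor landmark whatever the reason, and one that stays bright under your working conditions will serve. An inactive mutant or a solution assay could not change your selection. Run the eight slides as proposed and take twelve consistently bright, well-separated spots.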